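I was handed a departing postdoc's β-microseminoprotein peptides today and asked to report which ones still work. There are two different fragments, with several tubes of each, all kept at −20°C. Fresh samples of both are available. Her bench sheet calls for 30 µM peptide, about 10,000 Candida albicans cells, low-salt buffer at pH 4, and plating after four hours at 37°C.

What would a crowded plate actually tell me? The peptide might be ruined, but it might just be carrying calcium, which blocks killing. Leaving calcium out of my buffer will not dislodge any that is bound. Calcium is only the likely explanation for storage losses, but EDTA can reverse them, so I need it in the first run.

I will test every stock in replicate, both plain and premixed with 30 µM EDTA, at matched volume and pH. Because EDTA might hurt the yeast, I need a 30 µM EDTA control as well as buffer alone. My score will be 100 × (1 − treated colonies / control colonies), with the EDTA control as the denominator for the mixtures.

The fragments may differ in potency, so each gets its own fresh reference, also run with EDTA.

My report will sort stocks into active as stored, active with EDTA, and inactive. That last verdict requires repeated failure, including at 60 µM EDTA, while the reference kills and the matching EDTA control stays healthy.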